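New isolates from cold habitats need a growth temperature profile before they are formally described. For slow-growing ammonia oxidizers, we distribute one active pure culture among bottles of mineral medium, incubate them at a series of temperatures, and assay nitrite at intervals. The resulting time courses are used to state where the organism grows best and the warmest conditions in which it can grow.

Picking the winner of the first batch can put both the optimum and the upper limit several degrees too high. Warm cultures may begin fastest, yet still be losing speed in their third passage.

1. Inoculate triplicates at 20% into 1 mM ammonium, spaced 2–3 °C apart around and above the maintenance temperature. Measure starting nitrite, because the inoculum carries some over.
2. Take each rate from the linear portion of ln(nitrite) versus time. Note final nitrite too, since early stalling reveals inhibition.
3. Grow the leader, its neighbors and a maintenance control for at least three passages, because each provides only about 2.3 doublings. Always transfer 20% at one fixed level within 600–700 µM nitrite to keep passages comparable.
4. Name the fastest stable temperature as the optimum. Where rate or final nitrite continues falling against the control, report only transient activity. Any claimed upper limit must pass the same test.
5. Reserve at least a year, since cold bottles can take many months.

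This precaution rests on a single strain. If your rates stay level, the first answer stands.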